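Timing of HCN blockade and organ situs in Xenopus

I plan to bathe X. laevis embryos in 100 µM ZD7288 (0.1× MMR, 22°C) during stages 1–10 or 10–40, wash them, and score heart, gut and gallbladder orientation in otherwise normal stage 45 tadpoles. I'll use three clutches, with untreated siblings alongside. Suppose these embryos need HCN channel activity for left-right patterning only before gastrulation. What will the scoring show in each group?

The obvious expectation is that only the early treatment disturbs situs. Stages 1–10 cover cleavage through the start of gastrulation, so that exposure spans the period when the channels are needed, whereas the stage 10–40 exposure begins as that period ends.

What could undo this is a mismatch between the time in the bath and the time the channels are blocked. ZD7288 acts from the inner side of the channel and washes out slowly, so the early group may remain partly blocked after stage 10. However, if the channels have no later role in laterality, lingering drug adds no situs defects. Slow entry would matter if it took most of the early window, but that window lasts roughly nine to ten hours, ample time for a drug that usually acts within tens of minutes. In the late group, any delay only moves the block further from the sensitive period. Late exposure may slow the heart, but a slow heartbeat is not scored as reversed looping.

The straightforward prediction therefore holds. The stage 1–10 group should show clearly more heterotaxia, with the heart, gut and gallbladder reversed singly or in combination, perhaps some complete inversions, and a share of normal tadpoles. The exact frequency cannot be predicted and will vary among clutches. The stage 10–40 group should resemble untreated siblings, with normal situs in all but a few percent at most.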